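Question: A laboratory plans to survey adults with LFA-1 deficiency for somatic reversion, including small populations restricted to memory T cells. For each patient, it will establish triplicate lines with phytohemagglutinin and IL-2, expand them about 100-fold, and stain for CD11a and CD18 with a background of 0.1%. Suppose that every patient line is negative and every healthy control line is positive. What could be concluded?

Model answer: The survey examines populations after many generations in order to describe them as they were at the outset. That inference holds only if all components multiply about equally. Otherwise the slower ones dwindle, and replicate cultures simply repeat the bias.

Let f be the starting revertant fraction, R the fold expansion of revertants, and D that of deficient cells. The final fraction is fR / (fR + (1 − f)D). With f = 0.02, R = 1 and D = 100, it is about 0.02%, well below background. The survey would thus miss a mosaic patient. The healthy controls validate the stain, but say nothing about revertant growth.

Such values are realistic. Revertant memory T cells in LFA-1 deficiency can fail to proliferate with either phytohemagglutinin or CD3/CD28, although deficient cells divide normally. Few patients have been characterised, and the proposed explanation, terminal differentiation, is unproven. The negative lines would qualify as deficient material, but would exclude reversion in nobody.

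The laboratory should stain uncultured blood, examining naive and memory subsets with CD4, CD8 and γδ markers because the revertant lineage varies. It should then sort positive and negative cells and sequence them without any intervening expansion, seeking both restored normal sequence and compensatory changes that repair the reading frame.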